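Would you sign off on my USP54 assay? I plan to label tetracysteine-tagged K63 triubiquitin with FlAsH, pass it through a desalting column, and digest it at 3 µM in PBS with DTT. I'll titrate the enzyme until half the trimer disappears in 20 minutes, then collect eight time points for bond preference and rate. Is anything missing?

You're tuning the assay on the same labeled material that you'll use for measurement. Whenever a setup is adjusted until its output looks right, the adjustment can absorb an interference without anyone noticing. In your case FlAsH impairs USP54, so the titration would call for extra enzyme and give you a handsome curve that understates its activity. Thiol binding may be the reason. It isn't clear whether free or attached dye is to blame, so you can't count on the column.

I'd remake the chains, despite the work. Give the proximal ubiquitin a C-terminal tail with one cysteine, couple TAMRA–maleimide at 1.1 equivalents, quench, and remove the surplus. Choose your enzyme concentration on unlabeled trimer, beginning near 300 nM. Then run both substrates at that concentration and confirm by Coomassie that they're consumed alike before making further adjustments.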